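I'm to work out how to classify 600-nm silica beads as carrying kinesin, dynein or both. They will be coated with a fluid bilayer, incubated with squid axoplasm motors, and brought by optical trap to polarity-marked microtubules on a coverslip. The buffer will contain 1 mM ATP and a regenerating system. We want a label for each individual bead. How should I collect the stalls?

Most people would worry about ATP running down, but the regenerating system covers that.

What bothers me is that I could record all of a bead's stalls without changing how it sits. Repeats that share one arbitrary choice can agree beautifully while saying nothing about how much that choice matters. People matching neural network layers to brain regions meet this: the best layer holds across groups of listeners, then changes when they switch the comparison metric.

My arbitrary choice is the side that lands downward. Only a small patch can reach the microtubule, and engaged motors and the coverslip probably hinder rolling. I could therefore label mixed beads as having one motor type. Wouldn't a fluid membrane deliver the others? On 500-nm lipid-coated latex it doesn't do so reliably, possibly because motors drift out of the patch before binding. For silica this is a suspicion, which retesting will settle.

One placement tells me only which motors engage in that orientation, so placements will be my trials. I'll allow about 45 seconds for activity, record several stalls, lift the bead clear of microtubule and glass, and switch the trap off briefly so it tumbles in view. Then I'll retrap it and return it to the same microtubule. Clear stalls in each direction mean "both". If the directions are equally likely and placements independent, six active placements keep the chance of a miss below 5%, so that is my minimum before writing "only".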